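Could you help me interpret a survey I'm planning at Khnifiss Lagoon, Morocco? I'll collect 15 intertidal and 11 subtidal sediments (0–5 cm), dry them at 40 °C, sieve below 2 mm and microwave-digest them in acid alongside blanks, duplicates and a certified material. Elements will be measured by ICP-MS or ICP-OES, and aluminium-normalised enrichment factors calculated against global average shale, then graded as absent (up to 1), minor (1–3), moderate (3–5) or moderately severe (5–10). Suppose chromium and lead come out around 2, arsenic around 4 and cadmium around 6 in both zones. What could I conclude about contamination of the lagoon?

An enrichment factor divides your sample's element-to-aluminium ratio by the same ratio in a reference. It indicates contamination only if that reference resembles what the lagoon would contain without human input. Average shale is an aluminium-rich mudrock, and natural sediments can differ from it severalfold, while your grades are only about two- to threefold wide.

A mismatch that large is plausible at Khnifiss. Desert sand and shell carbonate contribute little aluminium, so elements held in carbonates, phosphates or iron oxides raise the ratio. This coast also has strong upwelling, which supplies cadmium naturally. If the local cadmium-to-aluminium background were three times that of shale, your 6 would become 2, moving from moderately severe to minor. A twofold difference would erase the chromium and lead enrichment. Blanks and certified material cannot reveal this, and agreement between zones fits either a natural source or diffuse pollution.

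You could therefore report minor chromium and lead, moderate arsenic and moderately severe cadmium enrichment relative to average shale, but you could not conclude that the lagoon is contaminated.

To decide that, collect dated cores reaching pre-industrial sediment of similar grain size, digest them identically and recalculate against those layers. Measure organic carbon, iron and phosphorus too, since cadmium and arsenic follow these phases and can migrate after burial. Surface ratios clearly above that local range would support human input.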